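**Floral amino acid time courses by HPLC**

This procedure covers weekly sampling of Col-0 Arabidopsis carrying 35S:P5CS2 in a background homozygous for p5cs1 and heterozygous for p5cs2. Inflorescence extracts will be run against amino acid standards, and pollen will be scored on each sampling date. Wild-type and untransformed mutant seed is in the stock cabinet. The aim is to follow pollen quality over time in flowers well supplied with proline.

A time course run on plain water would describe proline-poor flowers while you believed you were following well-supplied ones. In this background, 35S:P5CS2 leaves inflorescence proline low despite its constitutive promoter. The watering in step 3 therefore matters more than any refinement of the chromatography.

1. **Retain lines with small floral proline peaks.** Mild salt brings their inflorescences to about the level of unstressed wild type, so rejecting them wastes usable material.

2. **Do not substitute a rosette extract for a floral one.** Transgene expression and proline can be high in young plants and drop around flowering. An early chromatogram may give no warning.

3. **Water with 100 mM NaCl twice a week, beginning at the onset of flowering.** Continue through the last sampling date. This provides the floral proline that the design requires, and it does not evidently aggravate the pollen defects.

4. **Put wild type and untransformed mutants on the same schedule.** Sample them on the same dates. Without them, any peak that responds to salt could be wrongly attributed to the transgene.

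5. **Quantify inflorescence proline at each harvest.** Keep some additional wild-type plants on plain water as the unstressed reference. Expect the treated transformants to come near that reference, so do not wait for overaccumulation as a sign of success.

6. **Score pollen separately from the chemistry.** About half will remain defective, which does not mean that the watering failed. The 35S promoter is essentially inactive in maturing pollen, and an extract of whole inflorescences does not show whether proline inside the grains has recovered.

7. **Present both measurements together.** Their value lies in showing that the defect persists when overall floral proline is no longer low. Use the salt-watered series, with its matching controls, for the main analysis.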